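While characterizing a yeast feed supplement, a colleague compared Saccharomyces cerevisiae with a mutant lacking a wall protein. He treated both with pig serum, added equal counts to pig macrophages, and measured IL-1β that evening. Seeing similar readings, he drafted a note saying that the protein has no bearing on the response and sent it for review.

The conclusion is premature. Macrophages may ingest more mutant yeast, especially after serum coating, concealing weaker induction per yeast cell. Measure IL-1β and uptake for both strains, with and without serum. Stain in different colors before and after permeabilization, and count yeast bearing only the second color as internal. Yeast can also signal from the macrophage surface, and coating may itself lower release. Therefore, claim masking only if extra mutant enters and either a deficit appears at matched internal loads or an uptake block, verified for both strains, reduces release.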